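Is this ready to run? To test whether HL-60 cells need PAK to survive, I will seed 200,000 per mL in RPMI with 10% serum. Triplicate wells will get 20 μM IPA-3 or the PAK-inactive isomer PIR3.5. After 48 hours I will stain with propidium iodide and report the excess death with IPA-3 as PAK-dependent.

Best answer: Your whole estimate hangs on a disabled version of the reagent, with nothing to show that it is harmless. Removing one activity can leave others, and their effects get charged against the treatment. Fly researchers meet this with inactive tetanus toxin, which can weaken behaviour itself, possibly by indirect toxicity, and so understate the deficit caused by silencing neurons.

Your control is worse than partly active. Expect PIR3.5 to kill nearly all your HL-60 cells, and IPA-3 about a third. The "excess" will be negative, tempting you to dismiss PAK.

So it isn't ready. PIR3.5 must be checked line by line, and its failure doesn't tell you how IPA-3 kills. Add vehicle, titrate both isomers at 5, 10 and 20 μM, and leave out the subtraction. Keep your density fixed, as it affects uptake, which you can follow at one hour through IPA-3's fluorescence (405 nm excitation, 450 nm emission). For PAK dependence, use an unrelated inhibitor and genetic depletion, confirming that phospho-PAK actually falls.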